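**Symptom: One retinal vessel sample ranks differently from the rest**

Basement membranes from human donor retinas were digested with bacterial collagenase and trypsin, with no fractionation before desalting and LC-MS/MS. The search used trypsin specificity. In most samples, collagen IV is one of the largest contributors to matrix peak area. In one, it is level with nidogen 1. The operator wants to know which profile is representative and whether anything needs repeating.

**Cause:** These profiles arise from two enzymes acting on different parts of collagen IV. Collagenase breaks the helix into pieces the search overlooks, but spares the NC1 domains. Trypsin then probably releases intense peptides from those domains. Strong collagen IV is thus normal in a whole digest, and treating the low sample as the inevitable result of collagenase gets the diagnosis backward.

**Action:** Investigate the low sample.

1. Recalculate its combined collagen IV area as a percentage of matrix area only. Something like 15 to 20 percent is ordinary, whereas a few percent is suspicious.
2. Spin any retained digest and examine it under a microscope. Nothing insoluble should remain after both enzymes.
3. Confirm that nobody discarded the collagenase supernatant.
4. Compare NC1 peptide areas across samples, and see whether α1 is roughly double α2.
5. Repeat the preparation if material was lost or stayed undissolved.

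**Caution:** The expected share has limited support and is not an absolute collagen content. Use your own replicates to set pass limits.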